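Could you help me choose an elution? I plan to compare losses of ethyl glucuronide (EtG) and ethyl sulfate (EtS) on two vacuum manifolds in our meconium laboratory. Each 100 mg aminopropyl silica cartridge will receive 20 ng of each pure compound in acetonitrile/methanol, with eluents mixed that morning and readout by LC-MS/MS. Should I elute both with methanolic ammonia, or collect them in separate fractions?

Ammonia evaporating in storage is the usual concern, but your eluents will be fresh. More relevant is that one strong eluent can deliver much of what was loaded to the detector, where unwanted substances may depress the signal. That requires a sample containing such substances.

Meconium supplies plenty of interferences. For specimens, we therefore take EtS off with ammonia in acetonitrile, remove impurities with 1% formic acid in methanol, and release EtG at 3%.

Your cartridges, however, will receive only pure compounds in solvent, and under those conditions methanolic ammonia recovers nearly all of both. Use the single elution with 5% ammonium hydroxide in methanol on both manifolds, evaporate, and compare recoveries.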